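A conserved biosynthetic gene can be present in the DNA yet missing from your antiSMASH results because you supplied a Prokka annotation. By default, Prokka discards coding sequences that overlap a predicted RNA, even on the opposite strand. One short tRNA call therefore removes a whole enzyme gene, and antiSMASH inherits the omission. This happens to the oxygenase-reductase gene gcnM in some Streptomyces angucycline clusters, and the gene returns when antiSMASH calls genes from the DNA itself.

The risk arises when you use such annotations to compare which genes related clusters contain. A false absence reads as gene loss and offers a tempting explanation for a difference in chemistry. Be alert when an otherwise conserved cluster has a gene-sized gap containing only a tRNA.

To compare gene content, give antiSMASH the unannotated assembly and let it call the genes, for example:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir results assembly.fasta`

Do the same for the relatives, because their annotations can carry the same omission. You can then match genes by protein similarity and gene order. If you need your Prokka locus tags, attach them afterwards by coordinates and strand. Confirm any remaining absence with tblastn before reporting it.

To check an existing annotation, run antiSMASH on both the raw FASTA and the Prokka GenBank file, and compare the cluster's genes by coordinates, especially around predicted RNAs. Matching lists mean that the annotation is unaffected in that region.

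Where a gene and a tRNA conflict, a workable approach is to weigh the support for each. Close homologues at the same position support the gene. The tRNA may be a false prediction if it lies opposite that gene, has mismatched stems and has more typical counterparts elsewhere in the genome. You need not settle this to count the gene, because Prokka drops it whether or not the tRNA is real. Recovering the reading frame does not show that it yields an active enzyme, so test that separately if your argument depends on it.

How often you will meet such an overlap is uncertain. Prokka's rule is not specific to one gene or organism, so expect the same loss, and use the same remedy, in other clusters and bacteria wherever default Prokka predicts a tRNA inside a gene.

Build your comparison from unannotated DNA for every strain. If a gene with close homologues appears only in the FASTA run, score it as present and flag the annotation conflict.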